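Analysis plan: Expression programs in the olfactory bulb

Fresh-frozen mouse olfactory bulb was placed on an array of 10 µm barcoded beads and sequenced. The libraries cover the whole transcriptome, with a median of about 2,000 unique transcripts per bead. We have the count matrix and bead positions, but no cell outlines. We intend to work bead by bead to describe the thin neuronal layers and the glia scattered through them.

We will analyze the beads at their native 10 µm size using independent component analysis. Units this small cause trouble when a panel of a few hundred genes leaves each with very few transcripts. Components can then describe single genes, and pooling to around 40 µm helps recover signatures. These beads sample the whole transcriptome and typically hold a couple of thousand molecules, enough for a cell type's genes to vary together. Pooling would only blur the layers we want to see.

After removing nearly empty beads, we will normalize with sctransform and run FastICA for about 100 components. Each will be signed so that its largest absolute weight is positive and kept if its kurtosis exceeds 3. We will label components from their spatial maps and from genes with standardized loadings of |z| ≥ 3, checking as usual for coherent glial markers. Duplicates will be merged, and artifacts, uninterpretable signals and those limited to a few beads will be dropped. The remainder will be clustered to define layers, with individual cell types read from component weights.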